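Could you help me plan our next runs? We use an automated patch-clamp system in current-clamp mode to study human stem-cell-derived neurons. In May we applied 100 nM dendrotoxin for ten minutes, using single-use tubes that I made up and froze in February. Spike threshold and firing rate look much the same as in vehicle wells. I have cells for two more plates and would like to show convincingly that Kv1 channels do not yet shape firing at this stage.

Save those plates until you know the toxin works. Your stock was three months old, and dendrotoxin may lose potency within weeks even when correctly prepared and frozen. Extra wells would only make a biased estimate more precise.

First, run a leftover tube through the same fluidics onto a known responder, such as cells expressing a Kv1 subtype sensitive to your toxin. Clear block supports the May recordings. Failure leaves them inconclusive, since you cannot tell when activity disappeared.

In that case, dissolve fresh toxin, verify it, and finish the repeat within about four weeks. That limit rests on thin evidence, so trust a concurrent positive control over the date.

Design the repeat for a threshold drop as small as 1.5 to 4 mV. Measure spontaneous rate without injected current, then restore each cell's control interspike voltage with steady current, because depolarization inactivates sodium channels and can mask the drop. Average at least 50 peak-aligned spikes per condition and read threshold at 10 V/s. Claim little contribution only if the toxin worked and your confidence intervals exclude meaningful changes.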